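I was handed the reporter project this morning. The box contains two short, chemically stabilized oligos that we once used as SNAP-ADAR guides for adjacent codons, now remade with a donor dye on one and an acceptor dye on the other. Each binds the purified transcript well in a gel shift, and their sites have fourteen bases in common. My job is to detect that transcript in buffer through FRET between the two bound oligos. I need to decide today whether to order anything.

If I were editing in cells, I would keep both guides and transfect them together. Short SNAP-ADAR guides seem to depart once the edit is made, so overlap alone would not justify replacing them.

But FRET needs both oligos on one molecule at the same moment, and taking turns produces no signal. These two really will compete for those fourteen bases. I will move one site so the oligos sit side by side with their dyes facing, confirm double occupancy by gel shift, and measure FRET with and without transcript.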